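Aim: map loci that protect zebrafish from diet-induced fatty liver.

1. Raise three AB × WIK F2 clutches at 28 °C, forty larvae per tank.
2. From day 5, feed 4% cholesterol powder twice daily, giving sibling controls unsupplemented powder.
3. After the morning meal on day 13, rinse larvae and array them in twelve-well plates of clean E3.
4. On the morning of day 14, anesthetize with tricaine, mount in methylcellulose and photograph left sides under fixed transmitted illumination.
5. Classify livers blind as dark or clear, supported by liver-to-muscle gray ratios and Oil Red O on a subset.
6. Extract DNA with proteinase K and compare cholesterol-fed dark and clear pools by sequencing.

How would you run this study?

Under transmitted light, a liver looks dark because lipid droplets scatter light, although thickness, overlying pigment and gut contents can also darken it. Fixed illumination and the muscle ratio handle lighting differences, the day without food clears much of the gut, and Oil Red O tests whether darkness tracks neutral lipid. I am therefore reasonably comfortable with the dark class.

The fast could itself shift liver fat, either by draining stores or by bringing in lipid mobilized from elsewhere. Control siblings would expose darkening from starvation alone, but cannot tell me whether a clear, cholesterol-fed larva will stay clear. Is the phenotype stable by day 14? That matters more than modest differences in intake if many livers are still changing, because each susceptible larva scored too soon puts the wrong alleles into the protected pool.

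I cannot work out the direction or pace of that change from first principles. What has been found experimentally is that livers keep darkening through a second day without food. A one-day fast is little better than none and leaves about one responder in four looking clear. By two days nearly all cholesterol-fed larvae are dark, while controls stay clear. The proportions are approximate and the mechanism is unproven, but a day 14 clear pool could consist mostly of susceptible fish, which deeper sequencing would not repair.

I would keep both diet groups in food-free E3 until the morning of day 15, about 48 hours after the last meal, and assign pools then, describing the trait as fasting-associated steatosis. Since strains vary, I would also image some singly housed larvae at 0, 24 and 48 hours, checking that the diets separate best at the end and that controls remain clear.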